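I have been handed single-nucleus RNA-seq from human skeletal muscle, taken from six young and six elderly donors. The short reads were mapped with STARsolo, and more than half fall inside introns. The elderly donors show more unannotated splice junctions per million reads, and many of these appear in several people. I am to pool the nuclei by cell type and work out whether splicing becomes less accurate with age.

Nuclei are full of unspliced RNA, so these reads cover many intronic repeats. When such a read carries an edit, variant or error, STAR may score it better split between two nearby copies, inventing an intron. Pooling will not help me, and neither will demanding canonical motifs, long overhangs or several donors, because everyone carries much the same repeats. A group with more intronic RNA could simply look worse at splicing.

I will therefore run EASTR on each donor's alignments before counting. It aligns the 100-base windows around a junction's two splice sites to each other. Where they are similar, it maps 30-base pieces to the genome to count copies, and checks whether the joined exonic ends already exist as continuous sequence. I will remove alignments supporting flagged junctions and screen my annotation too.

Then I will report the flagged fraction by age group and recount distinct junctions. Only the remaining excess deserves a biological explanation. Flags mark probable artifacts, so I will check that they are mostly unannotated and score poorly in SpliceAI.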